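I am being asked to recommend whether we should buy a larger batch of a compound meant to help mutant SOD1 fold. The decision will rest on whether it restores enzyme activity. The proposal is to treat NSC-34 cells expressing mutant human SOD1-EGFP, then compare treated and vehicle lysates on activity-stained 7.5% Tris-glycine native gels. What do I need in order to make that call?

A quick answer could mistake a rise in mouse SOD1 activity for rescue of the mutant. On these gels, the host enzyme and the EGFP fusion run too close for accurate densitometry, and fluorescence won't expose that. I need SOD1-tdTomato, which has proved separately measurable in everyday use, although the tag's own influence on activity remains open. I'll include untransfected controls for both treatments, scan and then stain each gel, and exclude the mouse band. I'll recommend buying only if the tdTomato fusion's clearing per unit fluorescence rises reproducibly.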